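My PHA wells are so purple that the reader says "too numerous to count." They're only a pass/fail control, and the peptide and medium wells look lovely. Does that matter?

No, that's a pass. PHA activates so many cells that the spots merge and the reader can't separate them. It shows that the cells can respond and the detection worked, and with clean medium wells and countable peptide spots, your results stand. Keep your development time as it is, since shortening it could cost you faint peptide spots.

Record those wells as "TNTC, pass" and check that the export doesn't turn them into zeros or missing values. If your SOP requires a minimum count, add "or confluent" to the criterion. Should you ever need an actual number, plate around 25,000 to 50,000 cells in the PHA wells only.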